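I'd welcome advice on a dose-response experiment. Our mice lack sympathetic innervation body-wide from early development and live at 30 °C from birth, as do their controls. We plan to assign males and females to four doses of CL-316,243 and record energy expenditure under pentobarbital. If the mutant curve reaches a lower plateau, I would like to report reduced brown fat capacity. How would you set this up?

In mice like yours, the response under pentobarbital can be markedly reduced while brown fat tests normal, and much of that reduction depends on anesthesia. Every point on your curve would share that condition, so a lower plateau would not establish lower tissue capacity.

Build the curve in awake mice, including a 1 mg/kg group. House them singly in metabolic cages at 33 °C, wait 90 minutes, and inject saline followed by the assigned dose. Average the induced expenditure over minutes 40–180 from the saline injection, and check the traces for slow responses. At each dose, use ANCOVA with genotype, sex and weight, comparing genotypes within sex. Awake testing can erase most of the difference, though males may still fall short.

Next, release brown adipocytes with 2 mg/mL type 1 collagenase. Measure respiration at baseline and after sequential CL-316,243 (1.25 µM), oligomycin (1 µM) and FCCP (10 µM), pairing genotypes and swapping chambers. Measure depot mass and thermogenic proteins as well. Report reduced brown fat capacity only if these tissue measurements support it.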